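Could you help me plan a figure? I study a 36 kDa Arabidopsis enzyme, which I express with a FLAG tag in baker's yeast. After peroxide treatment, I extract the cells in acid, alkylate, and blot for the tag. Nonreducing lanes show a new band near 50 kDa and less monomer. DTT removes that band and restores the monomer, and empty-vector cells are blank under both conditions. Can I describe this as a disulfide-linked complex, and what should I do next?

Yes, that is the appropriate reading. A band of this size needs special suspicion in total leaf extracts, where the plentiful Rubisco large subunit can give extra nonspecific signal without reductant. Your enzyme comes from a plant, but your extract comes from yeast, which has no Rubisco. That explanation does not apply, so proceed normally.

For the figure, show untreated and peroxide-treated cells, with each extract divided into aliquots with and without DTT. Include the empty-vector lanes, the size markers and a loading stain, and repeat with independent cultures. Describe the band as a peroxide-induced, disulfide-linked form of the tagged enzyme. Your acid extraction and alkylation support its having formed in the cells.

Then look for the partner. The shift suggests roughly 14 kDa, although unreduced proteins do not always migrate true to size. Immunoprecipitate through the tag without reductant, excise the band, and submit it for mass spectrometry alongside the matching empty-vector slice. Finally, replace the enzyme's cysteines individually with serine to find which one the linkage requires.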